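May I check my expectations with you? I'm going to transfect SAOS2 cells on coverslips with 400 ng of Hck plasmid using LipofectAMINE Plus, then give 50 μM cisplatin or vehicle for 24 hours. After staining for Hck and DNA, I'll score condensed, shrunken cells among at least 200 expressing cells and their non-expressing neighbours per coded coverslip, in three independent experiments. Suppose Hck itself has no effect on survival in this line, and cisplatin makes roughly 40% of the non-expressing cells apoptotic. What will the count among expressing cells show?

Scoring transfected cells against their neighbours was developed for adherent lines with recognisable apoptotic morphology. It assumes that taking up plasmid does not greatly change drug sensitivity, and that dying cells remain present and identifiable. SAOS2 cells are flat, adherent and readily scored, and both of your populations share the same lipid exposure and cisplatin dose.

The first concern is that cells expressing any foreign protein might be a hardier subset, which would mimic protection by Hck. To turn 40% into 20%, that selection would have to halve their susceptibility. I see no good reason for so large an effect. Lipofection favours cycling cells and adds some stress, both of which would tend to increase sensitivity slightly, and plasmid expression provides no particular defence against platinum adducts. SAOS2 cells also lack p53, which removes one route by which transfection stress could alter the response.

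The second concern is that apoptotic cells could detach or lose their Hck staining. Detachment lowers both counts and distorts the comparison only if it differs between the groups. For staining loss to produce a reading of 25%, about half the apoptotic expressing cells would have to be missed. Overexpressed, membrane-anchored Hck should generally remain detectable in condensed, shrunken cells, so any bias is likely to be much smaller.

You should therefore expect roughly 40% apoptosis among the Hck-expressing cells after cisplatin, about the same as in their neighbours. That is around 80 of every 200 cells, with counting variation alone spanning roughly 33 to 47% on a single coverslip. With vehicle, both groups should show low background death, perhaps slightly higher among expressing cells. A parallel GFP transfection would help you attribute any difference that did appear, but under your assumption I would not expect apparent protection.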